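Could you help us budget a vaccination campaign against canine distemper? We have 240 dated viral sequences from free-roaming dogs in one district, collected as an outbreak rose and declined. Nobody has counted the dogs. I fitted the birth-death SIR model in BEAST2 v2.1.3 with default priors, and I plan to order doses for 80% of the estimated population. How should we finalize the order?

Verify population size N before ordering. That setup can inflate N about fivefold and shrink per-pair transmission β about tenfold, despite convergence.

Re-estimate both by approximate Bayesian computation: simulate trees under proposed parameters, and favor values whose trees resemble your dated tree under a tree-shape kernel. This tends to recover N and β better, although BEAST2 remains better for removal and sampling rates.

Labs report mixed results, so test both pipelines on simulated alignments resembling yours. Base the order on whichever recovers N better, rather than simply dividing by five.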